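A mutation that supposedly abolishes a function may leave enough to conceal what that function does. In mice, a disruptive cassette inserted into Sema6a spares a retinal cell type that true deletion damages. Some transcripts may be spliced around the insert, probably preserving enough activity for those cells to look independent of the gene.

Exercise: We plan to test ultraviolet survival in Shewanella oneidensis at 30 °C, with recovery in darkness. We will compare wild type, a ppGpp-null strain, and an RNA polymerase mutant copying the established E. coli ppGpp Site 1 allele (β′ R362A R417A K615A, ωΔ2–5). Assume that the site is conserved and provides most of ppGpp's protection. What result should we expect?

Solution: The cassette leaves the coding exons in place, and this allele, drawn from low-resolution structures, leaves most of the guanine pocket. In E. coli it is much less sensitive than the null, probably because some binding persists. We should therefore suspect that the Shewanella mutant will also outlive its null, making a major route look minor, although this needs testing.

For a fair measure, remove base recognition with the counterparts of β′ K615A I619A D622A Q623A, keeping ω whole. In E. coli this comes close to ppGpp-null sensitivity. Run both alleles across doses, and interpret weak sensitivity only after confirming that purified mutant elongation complexes have lost the ppGpp binding seen with wild type.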